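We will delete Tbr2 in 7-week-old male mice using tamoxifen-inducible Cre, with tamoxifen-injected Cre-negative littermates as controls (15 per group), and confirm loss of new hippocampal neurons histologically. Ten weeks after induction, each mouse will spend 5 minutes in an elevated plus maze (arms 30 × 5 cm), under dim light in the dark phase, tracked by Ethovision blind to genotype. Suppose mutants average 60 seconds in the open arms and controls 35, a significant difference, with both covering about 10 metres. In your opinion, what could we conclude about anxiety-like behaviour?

Your tracker records where a mouse's body is, so the first question is what else could keep it on an open arm for an extra 25 seconds. General hyperactivity is the usual candidate, but a rise from about 12% to 20% of the session would need a substantial change in activity, and both groups cover about 10 metres. If mutants were simply more active, you would expect more distance and more entries into both kinds of arm. Prolonged freezing on an open arm could also inflate the time, although the matched distances make that unlikely, and the videos will show it readily.

Tracking could also count a mouse stretching out from the centre as being on an open arm. To explain your result, that error would need to add 25 seconds selectively in mutants. With littermates, identical zones and blinded tracking, this is improbable, and an entry threshold a few centimetres along the arm would check it using the same recordings.

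Finally, only the mutants carry Cre, so the driver or Cre activation could contribute something of its own. Tamoxifen exposure is matched and ten weeks is ample for acute effects to subside, making a driver effect of this size less likely than an effect of the deletion. Tamoxifen-treated Cre-positive mice without floxed alleles would tighten that attribution, but their absence does not undo the behavioural difference.

I would conclude that adult Tbr2 deletion, with confirmed loss of new hippocampal neurons, reduces anxiety-like behaviour in the elevated plus maze in males tested during the dark phase, without a detectable change in locomotion. Report the 25-second difference with its confidence interval, alongside open and closed arm entries. Loss of neurogenesis is the likeliest cause, and the claim should stay tied to this test and phase of the day.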